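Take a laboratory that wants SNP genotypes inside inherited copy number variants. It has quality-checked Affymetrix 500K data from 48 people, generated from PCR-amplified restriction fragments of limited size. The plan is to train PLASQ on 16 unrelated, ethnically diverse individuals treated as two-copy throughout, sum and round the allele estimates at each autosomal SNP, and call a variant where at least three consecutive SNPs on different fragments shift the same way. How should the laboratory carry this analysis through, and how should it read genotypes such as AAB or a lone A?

The main question is whether intensity can shift at three neighbouring SNPs without any change in copy number. Random noise must push each estimate across a rounding boundary in the same direction. As a rough illustration, independent errors of 1% in each direction would give about one false run per person across 500,000 SNPs, whereas 5% would give over a hundred. Quality checking makes the noisy case less likely, and any array producing an excess of short calls will stand out.

PCR artefacts could be more systematic, since a restriction-site polymorphism can push a fragment outside the amplified size range and mimic a deletion. However, this affects SNPs sharing that fragment, or at most its neighbour. Requiring three different fragments largely removes the problem.

The reference panel will also contain some variants. One heterozygous deletion among 16 people lowers the average from 2 to about 1.94 copies, far too little to change rounding. A substantial share of the panel would have to carry the same change, so distortion should be confined to common variants rather than undermine calls generally.

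The laboratory can therefore proceed as planned. It should train on comparably processed reference arrays, estimate both alleles, sum and round them, order SNPs by position, and merge qualifying runs into segments. Within each segment, it should assign integer allele counts consistent with the total. AAB means three copies, two carrying A and one carrying B, while a lone A means one copy carrying A with the other deleted, which a conventional caller would usually report as AA or leave uncalled. No copies of either allele indicates a homozygous deletion. Most calls should be real, with minimal runs and common variant loci the priorities for quantitative PCR confirmation. Small or poorly covered variants will be missed, and establishing inheritance or which chromosome carries the extra copy requires relatives or other phasing evidence.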